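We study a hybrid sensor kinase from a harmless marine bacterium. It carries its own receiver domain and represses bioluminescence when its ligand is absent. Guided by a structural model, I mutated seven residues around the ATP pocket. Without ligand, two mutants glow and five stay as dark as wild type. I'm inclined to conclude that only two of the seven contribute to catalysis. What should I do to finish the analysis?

Put the five dark mutants through an autophosphorylation assay before concluding that. Darkness means enough phosphate is flowing to shut off the light, and a severely weakened kinase may still supply enough.

1. Change the receiver's phosphoaccepting aspartate to alanine in the reference and every variant, so label cannot move onward. Include a histidine-to-alanine negative control at the autophosphorylation site.
2. Purify the proteins and find the interval over which the reference incorporates label from [γ-32P]ATP linearly. Later sampling lets slow enzymes catch up.
3. Run at least three time courses with equal protein, quantifying SDS-PAGE bands by autoradiography and Coomassie staining.
4. Fit background-subtracted label per protein against time. Relative activity is the variant's slope divided by the reference slope.
5. Set a threshold beyond the variation among reference preparations, perhaps one half, and withhold judgment where a confidence interval crosses it.

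Report dark mutants with low activity as "important, masked in vivo," after checking for aggregation by size-exclusion chromatography. Assay the two glowing mutants too, and confirm that their receptors accumulate in cells.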